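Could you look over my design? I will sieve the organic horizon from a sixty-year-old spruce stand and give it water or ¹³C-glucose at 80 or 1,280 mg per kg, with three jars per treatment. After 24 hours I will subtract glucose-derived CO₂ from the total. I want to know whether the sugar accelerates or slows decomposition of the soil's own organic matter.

Measure nitrogen release too. In this material, your high dose lowers first-day native respiration by roughly 10–30% yet raises gross nitrogen mineralisation severalfold, so CO₂ alone might give the wrong direction for decomposition.

Give every jar equal ¹⁵NH₄Cl and moisture. Extract parallel jars at 0, 4 and 24 hours, and calculate gross mineralisation from ammonium amount and ¹⁵N dilution. If the fluxes diverge, try presenting each as glucose minus water. Claim neither slower nor faster decomposition until you have measured microbial biomass nitrogen and protein depolymerisation.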